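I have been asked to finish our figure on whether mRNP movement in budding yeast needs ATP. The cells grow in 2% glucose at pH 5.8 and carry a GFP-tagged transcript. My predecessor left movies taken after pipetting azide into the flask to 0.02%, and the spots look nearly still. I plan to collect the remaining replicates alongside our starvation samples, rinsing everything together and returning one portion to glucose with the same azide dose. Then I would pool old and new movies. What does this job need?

I should keep the two ways of giving azide separate and run them side by side. Direct addition can cut mRNP diffusion by about two thirds, while the same dose after a sugar-free wash cuts it by about a third. I would have expected rinsing to add stress, but it weakens the effect, probably because the cytosol acidifies less. Pooling would average two different treatments.

1. I will split one log-phase culture and add azide directly to one portion. Another gets five sugar-free washes, with spins of one to two minutes, before going into 2% glucose with 0.02% azide. This route should bring ATP near the starvation level. Both get measured at 30 minutes.
2. I need untreated, starved and washed-then-refed controls, all at pH 5.8.
3. For each condition, I will measure ATP by luciferase, cytosolic pH with calibrated pHluorin, and cell volume. These will tell me what the dose actually did.
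4. I will image every 0.5 seconds for a minute and take K as the slope of the ensemble mean square displacement over the first ten lags. Slowing is 1 − K(treated)/K(untreated), reported per protocol.
5. I will titrate potassium sorbate to the cytosolic pH of each azide sample. In pH 5.0 medium, 2 mM should give about 6.4 and 8 mM about 5.9. Separately, I will match any shrinkage with 0.4–0.8 M NaCl, which barely changes ATP or pH.

If either matched control reproduces the slowing, I do not need ATP loss to explain it, and those still spots do not establish ATP-driven motion. The pH explanation is only correlative, and transcripts differ in acid sensitivity, so my own gap may be a different size. After this comparison, I will fix one delivery protocol for all remaining replicates.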